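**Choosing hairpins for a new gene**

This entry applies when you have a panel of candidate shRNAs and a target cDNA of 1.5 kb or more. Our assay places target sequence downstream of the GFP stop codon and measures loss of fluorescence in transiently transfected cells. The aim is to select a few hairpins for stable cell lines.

1. **Make separate reporters with inserts of about 400–650 bp.** A single full-length insert can underreport silencing and tends to favour sites nearest GFP.
2. **Keep a few dozen native bases around each site, and share sites between neighbours.** Shared sites reveal disagreement between reporters.
3. **Clone in sense, immediately after the stop codon, using one backbone.** This keeps sites close and constructs comparable.
4. **Transfect each hairpin with its own target reporter and an untargeted red plasmid.** Red exposes nonspecific effects.
5. **Run empty-vector and non-targeting controls for every reporter.** Baseline brightness varies.
6. **Measure by flow at 48 hours.** Compute 100 × [1 − (G/G₀)/(R/R₀)], where G and R are percent positive times geometric mean for green and red, and zero denotes empty vector. Prefer knockdown over about 75% with steady red.
7. **Reclone weak distant sites nearer GFP.** Position may still affect their scores.
8. **Validate finalists on endogenous RNA.** Support for these sizes is limited to a narrow range of targets in HEK293 cells.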